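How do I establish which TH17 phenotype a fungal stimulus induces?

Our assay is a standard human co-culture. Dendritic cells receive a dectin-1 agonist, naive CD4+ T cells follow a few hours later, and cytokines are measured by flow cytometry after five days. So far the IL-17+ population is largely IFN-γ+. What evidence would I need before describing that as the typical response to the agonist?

The usual first move is to add donors, but every donor tested on that schedule carries the same bias. Dectin-1 induces IFN-β, which induces integrin β8, and only after many hours do αvβ8 and MMP14 release active TGF-β. T cells that arrive earlier miss this brake on IFN-γ, and five days together will not make up for it.

Vary the priming time first. Prepare unstimulated, 3 h and 48 h dendritic cells from each donor and culture them 1:1 with naive T cells. Include a 3 h condition supplemented with 20 ng/ml active TGF-β1, and a 48 h condition with 5 µg/ml blocking antibody against TGF-β receptor II.

After restimulating on day five, report total IL-17+ frequency and the share of those cells making IFN-γ. If timing is responsible, expect long priming or added TGF-β1 to cut that share from around three quarters to around a fifth, and blockade to restore much of it.

Those expectations rest on limited work with monocyte-derived cells, so follow active TGF-β with reporter cells in your own system. Give the priming time with any claim.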